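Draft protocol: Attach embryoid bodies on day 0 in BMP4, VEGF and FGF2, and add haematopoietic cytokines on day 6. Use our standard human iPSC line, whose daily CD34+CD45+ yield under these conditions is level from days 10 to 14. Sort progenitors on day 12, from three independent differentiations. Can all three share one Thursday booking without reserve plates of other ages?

Comments: One harvest date is risky when the target peaks and fades before collection. Dog iPSCs on a similar protocol, with erythropoietin, produce double-positive cells around days 6–7 and can lose them by day 9, so a day 12 sort misses them.

That failure requires the harvest to fall outside the population's lifetime. This human line's time course puts day 12 in the middle of a plateau, so one booking is fine.

1. Plate all three differentiations on the Saturday twelve days before the sort.
2. Change medium on the following Friday.
3. Sort live, single, double-positive cells on Thursday, keeping the replicates separate.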